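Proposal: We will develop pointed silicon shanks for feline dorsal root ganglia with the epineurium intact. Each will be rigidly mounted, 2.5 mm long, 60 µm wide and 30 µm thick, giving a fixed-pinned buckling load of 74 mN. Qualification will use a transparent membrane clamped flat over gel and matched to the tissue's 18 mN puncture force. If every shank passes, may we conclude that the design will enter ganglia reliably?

Review: Readers will ask whether the phantom is too easy to pierce, but its matched puncture force answers that.

What it changes is how the end of the shank is held. A test rig that steadies a column better than its working environment does will exaggerate its strength, by up to eightfold between a pinned end and a free one.

Your membrane offers a level, stationary foothold. A ganglion probably lets the tip skate, or rolls under it, and your capacity could then be only 9 mN. A perfect bench record would thus qualify a design that can be expected to buckle in some real insertions.

Please adopt K = 2 as the design baseline, since neither a point nor a fourfold pinned margin ensures entry into ganglia. For 18 mN, the minimum thickness is about 38 µm, twice what pinning implies. Iterate with the thicker section's penetration force, and add a separate allowance for scatter and manufacture. Qualify the result with force traces and video from repeated insertions into fresh ganglia at realistic angles.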